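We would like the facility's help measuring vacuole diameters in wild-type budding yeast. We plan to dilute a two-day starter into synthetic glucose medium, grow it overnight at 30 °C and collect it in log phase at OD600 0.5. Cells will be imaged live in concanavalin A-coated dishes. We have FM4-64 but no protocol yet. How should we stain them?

Drifting cells are the commonest concern, but your coated dishes will hold them still. The old starter caught our eye, because a standard wait can make any slowed sample appear defective. An enzyme refolding with a chaperone, for instance, looks largely inactive if read before its subunits have had time to assemble.

With FM4-64, that problem needs cells whose delivery to the vacuole is delayed when you stain them. Early stationary cells need about three hours, and pep4Δ or atg15Δ cells at that stage need individually tested chases, or travelling dye can pass for vacuole fragments.

Yours will be wild type and back in log phase after a night of growth, exactly the cells for which the short protocol works. Pulse with 2 µM FM4-64 for five minutes, wash, chase for 30 minutes at 30 °C, and bring them to the microscope.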